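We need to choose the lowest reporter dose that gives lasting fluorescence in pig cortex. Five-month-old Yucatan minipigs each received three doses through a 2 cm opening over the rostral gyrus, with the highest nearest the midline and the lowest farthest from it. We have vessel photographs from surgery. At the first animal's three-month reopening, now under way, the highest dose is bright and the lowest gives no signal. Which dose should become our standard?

Start with what produces a reading. After background subtraction,

recorded signal ≈ expression × optical access.

Access is near zero under bone, so a dark site says nothing about dose until it is exposed.

The label stays with the cortex, whereas the opening belongs to the skull. A young pig's skull thickens and remodels while its brain changes little in size and tilts relative to it. Within one to three months or so, lateral cortex here tends to become covered while medial cortex stays visible. In this layout, access therefore falls along with dose, and a direct comparison favors the highest dose.

It follows that you must restore access first. Trace the photographed vessels to the lateral rim, extend the hole laterally, resecure any window, and measure again. Choose the lowest adequate dose among exposed sites, treating covered sites as unmeasured.

It also follows that future doses belong in a front-to-back row in the medial half, clear of the sagittal sinus and its veins, with their order rotated between pigs. The shift is known only qualitatively, so record site-to-rim distances at both surgeries.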